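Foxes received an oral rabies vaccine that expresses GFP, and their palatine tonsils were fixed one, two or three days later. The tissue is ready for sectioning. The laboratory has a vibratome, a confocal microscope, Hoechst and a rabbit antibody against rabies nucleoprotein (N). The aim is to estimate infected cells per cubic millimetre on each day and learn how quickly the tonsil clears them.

The usual approach is to count green cells, perhaps confirming them with N staining, but this assumes that infected cells stay green. In fox tonsils, the markers coincide on day 1. From day 2, N accumulates while some strongly stained cells lack GFP fluorescence, probably because N inclusions outlast soluble GFP.

Let D be the density of N-positive cells and f the fraction of them without GFP. Requiring both markers gives C = D × (1 − f). Since f is near zero on day 1, the apparent change by day 3 is:

C₃/C₁ ≈ (D₃/D₁) × (1 − f₃).

The count can therefore fall even when D is constant. To remove the factor 1 − f, define infection by N alone:

1. Cut systematically sampled slices about 150 µm thick, preserving the surface epithelium.
2. Stain with rabbit anti-N, an Alexa 568 secondary and Hoechst. If you clear the tissue, check that GFP survives.
3. Find foci in tiled N overviews, because searching by GFP restores the bias.
4. Acquire sequential stacks at 405, 488 and 561 nm, resolving inclusions.
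5. Count nucleated cells whose cytoplasmic N exceeds a threshold set from unvaccinated and secondary-only controls. Confirm inclusions in N-only cells, and flag debris or purely phagosomal signal.
6. Record GFP afterward, tallying double-positive, N-only and GFP-only cells per animal and day. Check the last group for autofluorescence or poor antibody penetration.
7. Calculate D = (double-positive + N-only)/surveyed volume, including regions without foci, and f = N-only/(double-positive + N-only).
8. Plot D, GFP-based density and f against time. Falling green counts with steady D suggest reporter loss.

The evidence for this divergence is limited and qualitative, so measure f on each day. Because N can persist, claims of productive infection need independent support.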